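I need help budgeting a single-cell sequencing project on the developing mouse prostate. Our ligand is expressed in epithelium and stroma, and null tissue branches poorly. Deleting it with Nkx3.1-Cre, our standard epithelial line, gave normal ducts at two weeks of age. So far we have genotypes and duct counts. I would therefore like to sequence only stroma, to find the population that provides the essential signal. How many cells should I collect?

Hold the order, because sequencing only stroma assumes something you have not shown. Cells escaping an early driver can keep supplying ligand, masking a defect that a later driver would uncover. First quantify the floxed exon in epithelium sorted during branching, and try an independent epithelial driver, even a later one, alongside Cre-only controls. Results vary across labs, so test your own pairing. Until you see near-complete loss, budget for both compartments and state only that this genotype showed no duct defect at two weeks, leaving an epithelial requirement open.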